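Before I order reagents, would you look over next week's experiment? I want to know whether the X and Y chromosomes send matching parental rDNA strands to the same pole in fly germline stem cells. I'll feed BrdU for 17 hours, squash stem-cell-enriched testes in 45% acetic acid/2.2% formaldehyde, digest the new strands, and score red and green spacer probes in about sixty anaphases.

As planned, you could assign parental strands to poles from spots that don't identify them. Fly testes squashed in that fixative give spacer signal even without BrdU, so color alone doesn't establish that the new strand was digested. This is known from doing the assay, not from a measured comparison, and you should act on it. Keep your feeding and digestion, but fix for 4–5 minutes in 13% acetic acid/4% formaldehyde, which lets you tell the sisters apart. Score your sixty anaphases on those slides, with BrdU-free testes processed beside them.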